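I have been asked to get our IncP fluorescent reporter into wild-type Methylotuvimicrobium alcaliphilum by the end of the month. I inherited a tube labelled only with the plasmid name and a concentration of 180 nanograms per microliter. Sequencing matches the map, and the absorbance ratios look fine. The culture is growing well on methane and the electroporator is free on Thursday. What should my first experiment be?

The usual start is to take the tube as it is and screen pulse settings, but that assumes any clean, correct DNA will do. This organism can give no colonies when the plasmid comes from E. coli lacking Dcm, or both Dam and Dcm. My sequence match and absorbance ratios tell me nothing about those methylation marks.

I will look for a record of the host. Unless it was Dam⁺ Dcm⁺, I will remake the plasmid in TOP10, even if Thursday slips. The preference is not widely tested, but a fresh preparation is cheap, and I can pulse the old one beside it.

My first run will also include a known replicating vector from TOP10 and cells without DNA. I will start with overnight antibiotic-free recovery, confirm colonies by PCR, and calculate efficiency as colonies / (micrograms of DNA × fraction plated).

If yields remain poor after tuning, I will ask for a strain cured of its native plasmid, which may compete with IncP vectors. Curing helps conjugation, though its benefit for electroporation is only inferred.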